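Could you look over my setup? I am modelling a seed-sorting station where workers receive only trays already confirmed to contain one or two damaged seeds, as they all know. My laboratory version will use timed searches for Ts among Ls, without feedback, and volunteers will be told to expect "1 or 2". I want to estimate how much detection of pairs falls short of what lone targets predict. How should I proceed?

Your instruction fits the job. Students promised a T find more lone targets than those told that zero is possible, which enlarges their measured shortfall and can mislead comparisons between differently briefed groups. Your workers, however, know that something is always there, so persistence while empty-handed belongs in your model.

Give everyone "1 or 2". Multiply the lone hit rates for easy and hard targets, then subtract the proportion of pairs fully found. Report those three rates with the instruction, and use the result as your estimate.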